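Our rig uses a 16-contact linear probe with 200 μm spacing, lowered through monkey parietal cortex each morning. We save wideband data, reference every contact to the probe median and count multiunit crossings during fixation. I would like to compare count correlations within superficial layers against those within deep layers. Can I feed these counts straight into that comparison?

You are using one median for contacts at very different depths. It cannot remove background shared by only part of the shank. That residue can produce simultaneous crossings among normal-looking spikes, so a layer with more shared voltage may seem to contain more strongly coupled neurons.

Check each pair for events within ±0.5 ms. A partner firing at 40 spikes/s gives about 4% by accident. If many pairs exceed their chance level, redo detection on spatially whitened signals:

1. High-pass at 300 Hz, exclude dead contacts and subtract the median.
2. Factor the contact covariance into EΛEᵀ and apply E(Λ + εI)^(−1/2)Eᵀ, with ε guarding against near-zero eigenvalues. This symmetric form keeps outputs tied to their depths.
3. Note where the output passes 3σ. Estimate the covariance again from the step 1 signals with those events masked, and apply the updated matrix to the unmasked signals.
4. Try a negative threshold of six background standard deviations, rejecting deflections beyond twenty.

The supporting evidence is slim and concerns Utah-style arrays, so compare coincidences, waveforms and rate-matched correlations before and after. Real submillisecond synchrony between layers could also be distorted.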